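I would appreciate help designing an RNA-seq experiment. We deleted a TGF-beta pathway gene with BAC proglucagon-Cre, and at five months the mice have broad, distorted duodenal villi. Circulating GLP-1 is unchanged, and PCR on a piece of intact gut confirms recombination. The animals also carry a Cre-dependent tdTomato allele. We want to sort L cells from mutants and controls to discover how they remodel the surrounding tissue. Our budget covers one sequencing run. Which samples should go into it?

Hold the run until you know whether L cells are responsible. Your driver also recombines in proglucagon-negative mesenchyme inside villi, so the remodelled tissue may itself be mutant. Sequencing L cells alone could yield a convincing list of secondary changes.

First, collect five-month-old mutants and Cre-positive reporter controls with the gene intact. Avoid substituting neonates, because the mesenchymal labelling only emerges over the following weeks.

Second, stain sections for GLP-1, vimentin and α-smooth muscle actin. Some of the relevant cells show vimentin and others actin. Chromogranin A, HuC/D, CD45 and even the fibroblast marker S100A4 will not tell you what they are.

Third, and above all, score the lamina propria separately and as carefully as the epithelium. Start in proximal duodenum and inspect many villi for clustered red spindles and lacteal-like strands. Combine position, morphology and hormone staining, since roughly a tenth of upper intestinal L cells express vimentin. Take confocal stacks wherever cells overlap.

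Fourth, tabulate each mouse and region. Coverage equals tomato-positive GLP-1 cells over all GLP-1 cells. Specificity equals that numerator over every tomato-positive cell, including stroma. Add the proportion of villi with red cores, and see whether mutants have more labelled stroma. Your controls must supply the baseline, which is not well established.

Fifth, separate epithelium from stroma. Measure your gene's expression in control fractions and its recombination in mutant fractions. Your existing PCR pools the two.

Finally, if both express it, check whether an epithelium-restricted driver reproduces the distorted villi. If it does, L-cell sequencing becomes reasonable. If it does not, despite efficient deletion, prioritise labelled stroma. Should you have to sequence sooner, submit red epithelial and red stromal cells separately from both genotypes.

A stromal cause remains a hypothesis for your gene. The functional evidence concerns the tumour suppressor Lkb1, whose loss in these cells apparently drives polyps.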